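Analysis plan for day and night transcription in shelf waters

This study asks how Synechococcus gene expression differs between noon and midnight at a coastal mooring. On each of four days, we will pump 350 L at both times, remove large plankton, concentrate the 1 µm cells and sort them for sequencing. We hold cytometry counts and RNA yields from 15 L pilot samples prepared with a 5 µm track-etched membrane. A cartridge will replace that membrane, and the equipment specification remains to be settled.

Each expression profile comes from cells that have passed the prefilter, been recovered from the concentrator and been selected by the sorter. Cells lost at the first stage are unavailable to all the others. Cartridge fibres can intercept cells that would readily cross a perforated membrane, so neither copying the pilot rating nor allowing a twentyfold size margin is safe. With 20 µm media, pleated or otherwise, upwards of a third of the population may never reach the sorter.

Our first candidate will therefore be 35 µm pleated polypropylene, which can give nearly complete recovery. Because this expectation rests on sparse evidence, the main purchase will wait for the following checks.

Cultured Synechococcus diluted in seawater medium will be run through the finished rig at deployment flow. The candidate and the pilot membrane will each be run three times. From flow cytometry and measured volumes, we will calculate two quantities.

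Recovery = (output concentration × output volume) / (input concentration × input volume)

Relative recovery = cartridge recovery / membrane recovery

The second quantity discounts losses that arise in the concentrator and will govern the decision. If it lies near one, the candidate advances. If it is plainly lower, we will repeat the procedure with a coarser grade. The successful cartridge will then be retested on 350 L of mooring water, in case accumulating particles alter its behaviour. Sorting will remove the additional organisms that it admits.

Field samples will flow through a bubble trap into a 0.2 µm hollow-fibre module and be flash-frozen within about 20 minutes of the pump starting. Cells will later be sorted rapidly into tubes on dry ice. We will also compare processed culture with an unprocessed portion. Collection itself can reduce photosynthesis and nitrogen transcripts and increase chaperone transcripts, so genes that respond to handling will be flagged when we interpret differences between noon and midnight.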